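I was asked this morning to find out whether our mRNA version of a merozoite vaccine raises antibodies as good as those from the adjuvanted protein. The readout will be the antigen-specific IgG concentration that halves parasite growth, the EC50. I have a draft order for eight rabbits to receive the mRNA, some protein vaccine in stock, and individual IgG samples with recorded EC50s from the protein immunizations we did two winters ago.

I could use the frozen IgG as my comparator, but then vaccine and cohort would change together. Even per microgram of specific IgG, identically vaccinated cohorts can differ two- to threefold, and re-assaying would preserve that difference. The evidence is narrow, but I cannot assume that matching breed and schedule protects me.

So I need a bigger order. I will randomize one batch among mRNA, protein on its original regimen, and negative controls, all immunized together with the same interval from final dose to bleed. The old log EC50s give me a standard deviation, s. I will pick n per group to keep t × s × √(2/n), with Student's t, well below the log of our equivalence margin.

I will quantify everything against one tag-free antigen, balance the plates, and fit each rabbit's EC50. My answer will be the geometric mean ratio of the concurrent groups, with its confidence interval.

The frozen samples stay a separate group. If they miss their recorded values, I suspect drift or storage damage. If they match those but differ from the fresh protein group, I suspect cohort or lot.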